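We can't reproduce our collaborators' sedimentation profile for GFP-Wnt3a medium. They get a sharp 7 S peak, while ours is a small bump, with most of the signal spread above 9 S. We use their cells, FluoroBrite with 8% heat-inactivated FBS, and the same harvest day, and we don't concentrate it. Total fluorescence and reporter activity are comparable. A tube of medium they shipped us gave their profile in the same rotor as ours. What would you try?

I'd suspect the heat inactivation of your serum. The 7 S peak fits Wnt3a bound to serum afamin, and heating at 56 °C appears to damage this carrier. That leaves mostly larger complexes, which can still signal, so your comparable activity fits. The shipped sample largely clears your instrument.

1. Ask whether and how they heat their serum.
2. Grow parallel dishes in your FBS, the same lot unheated and an aliquot of theirs, comparing peak areas. If unheated serum restores the peak, skip heating, or add purified afamin after heating. If only theirs works, buy that lot or screen others.
3. If all profiles stay broad, match their cell density, clearing spin and storage, and compare fresh with frozen medium.

Run serum-containing medium alone too, because serum fluoresces. Change serum before conditioning, as existing complexes may not redistribute. Expect roughly half the signal in larger complexes even with good serum. If no lot works, co-express afamin.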